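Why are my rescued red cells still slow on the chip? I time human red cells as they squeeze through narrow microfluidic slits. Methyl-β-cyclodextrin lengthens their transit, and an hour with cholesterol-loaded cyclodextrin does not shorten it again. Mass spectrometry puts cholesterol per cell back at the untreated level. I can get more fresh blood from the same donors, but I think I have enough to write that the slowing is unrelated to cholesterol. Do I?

Best answer: That sentence would dismiss cholesterol after a possibly incomplete rescue. The amount can recover while cholesterol-rich domains at the cell rim stay missing, and mass spectrometry of extracts cannot see this.

Label live untreated, depleted and reloaded cells with the cholesterol probe mCherry-D4. By confocal microscopy, count rim and central domains separately. Require content, domains per cell face and rim fraction (rim domains divided by all domains) to match untreated values. If the rim stays bare, cholesterol remains a candidate, although these domains are not proven to govern transit.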